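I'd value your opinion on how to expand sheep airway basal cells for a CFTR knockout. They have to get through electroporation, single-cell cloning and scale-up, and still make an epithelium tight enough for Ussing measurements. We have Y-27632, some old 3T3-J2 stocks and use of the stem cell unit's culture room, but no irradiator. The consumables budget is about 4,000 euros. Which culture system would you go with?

I'd use 3T3-J2 feeders with Y-27632, arresting them with mitomycin C so you need no irradiator. Single-cell cloning is your hardest step, and feeders help most there.

- Test the old J2s for mycoplasma, expand in DMEM with 10% bovine calf serum and bank them. Replace them if they have lost contact inhibition.
- Treat with 4 µg/mL mitomycin C for two hours, wash three times and plate at about 20,000 per cm². Keep a feeder-only dish to confirm arrest.
- Grow the basal cells in F-medium with 5 to 10 µM Y-27632. If the unit has a low-oxygen incubator, try 2 to 5%, which may preserve clonal growth and differentiation.
- Electroporate Cas9 ribonucleoprotein at P1 or P2, clone after recovery, and freeze early while genotyping.
- Remove feeders by brief trypsinisation, seed inserts densely and differentiate for three to four weeks without Y-27632.

Allow roughly €1,300 for culture, €1,400 for editing and genotyping, and €1,300 for inserts and differentiation medium. Take unedited clones through to Ussing measurements first, then compare at least three knockout and three control clones, since tightness varies between clones.

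If the J2s disappoint, use feeder-free airway medium with Y-27632 and 1 µM each of A83-01 and DMH-1. That best suits a highly edited bulk population, which is also your fallback if clones won't tighten.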